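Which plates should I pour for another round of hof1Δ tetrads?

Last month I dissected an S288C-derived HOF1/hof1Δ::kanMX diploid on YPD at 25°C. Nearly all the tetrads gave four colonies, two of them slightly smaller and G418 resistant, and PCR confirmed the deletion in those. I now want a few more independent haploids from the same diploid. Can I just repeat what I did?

Yes, use YPD at 25°C again. The medium becomes a concern when mutant spores go missing, as in W303, where hof1Δ spores die on rich plates at 25°C and need to be recovered and maintained on synthetic complete glucose instead. Your four-colony tetrads show that your background tolerates the deletion on YPD, so you have no loss to fix.

Dissect as before, score G418 resistance and confirm that resistant and sensitive colonies are about equally numerous. Then freeze several typical mutants from separate tetrads without delay.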